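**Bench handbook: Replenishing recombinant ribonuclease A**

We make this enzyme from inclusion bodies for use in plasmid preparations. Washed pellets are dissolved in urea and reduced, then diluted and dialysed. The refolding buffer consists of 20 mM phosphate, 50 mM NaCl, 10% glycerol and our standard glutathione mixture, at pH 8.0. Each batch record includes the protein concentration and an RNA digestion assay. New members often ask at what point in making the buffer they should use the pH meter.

1. **Read the ingredient list.** Final titration needs a second thought when a recipe contains arginine free base. That additive carries dilute phosphate to pH 10 or slightly above, and reversing the rise can bring on aggregation. This buffer has no arginine or comparable base, so ordinary practice applies.
2. **Dissolve everything before adjusting, adding the glutathione on the day of use.** Glycerol has little effect on pH, but glutathione is acidic and can lower it. Its reduced form also oxidises on standing.
3. **Cool the solution, set it to pH 8.0 and make up the volume.** The reading should describe the complete buffer at its working temperature. Leaving it acidic would slow disulfide exchange.
4. **Dilute the protein slowly and dialyse overnight, then change the bath.** Keeping the protein dilute limits aggregation, and the second bath removes most of the remaining urea.
5. **Spin the sample and assay the supernatant.** Record total activity for the batch, as concentration alone also counts soluble enzyme that has folded incorrectly.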